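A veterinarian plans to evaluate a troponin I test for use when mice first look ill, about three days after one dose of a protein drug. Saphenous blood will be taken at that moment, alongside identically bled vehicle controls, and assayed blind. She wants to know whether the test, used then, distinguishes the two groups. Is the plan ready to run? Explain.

Model answer. Needle damage to the heart is the obvious worry, but this blood comes from a leg vein.

A subtler feature is the single reading taken days after the trigger. Such readings mislead when a signal fades and its late value is taken to represent the whole episode. Troponin can be high while mice look well and normal once they sicken, probably because release wanes, even though damage persists and routine histology may miss it. Laboratories differ on how long the rise lasts, so a study asking whether injury ever occurred should check at about 24 and 48 hours, and ideally 6–8.

Her question, however, concerns only the moment of illness. If troponin has returned to normal by then, the test really is unhelpful at that moment, and no earlier peak could change the answer. She should run the plan as written and report how well the test separates the groups at first signs.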